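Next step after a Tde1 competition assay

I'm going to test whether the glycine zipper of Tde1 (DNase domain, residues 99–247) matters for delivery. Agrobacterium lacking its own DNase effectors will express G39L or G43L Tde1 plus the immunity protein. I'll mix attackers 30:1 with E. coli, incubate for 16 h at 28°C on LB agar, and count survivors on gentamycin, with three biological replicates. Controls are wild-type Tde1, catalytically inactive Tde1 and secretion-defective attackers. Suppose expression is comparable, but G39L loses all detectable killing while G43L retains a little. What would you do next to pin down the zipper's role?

Colony counts report the end of a chain: Tde1 must load, leave the attacker, reach the target's cytoplasm and cut DNA. Even if the zipper had no role in entry, a failure elsewhere could give your result.

The strongest alternative is defective loading or export. Comparable expression does not exclude it, and replacing glycine with leucine could readily disturb binding to the Tap1 adaptor or assembly on VgrG. A partial defect could suffice if wild-type killing is modest, which would also make the gap between G39L and G43L a weak guide to their relative importance.

Loss of nuclease activity would look the same. That is less likely, because both substitutions lie well outside residues 99–247, but it is easy to check by bypassing delivery.

I would first blot attacker supernatants for each variant, alongside Hcp to confirm firing and a cytoplasmic protein to exclude lysis, using your secretion-defective strain as the negative control. If secretion falls, test Tap1 and VgrG binding by co-immunoprecipitation. In parallel, induce the variants inside E. coli and compare DNA degradation with wild-type and inactive Tde1.

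If secretion and nuclease activity both survive, measure entry directly. Put the substitutions into catalytically inactive Tde1 with a small split-luciferase tag, express the complementary fragment in the recipient's cytoplasm, and confirm that the tagged proteins are secreted. Normal export with no entry for G39L and reduced entry for G43L would place the zipper's role at translocation into the target. Impaired delivery is the likeliest explanation, and these tests will identify the step.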